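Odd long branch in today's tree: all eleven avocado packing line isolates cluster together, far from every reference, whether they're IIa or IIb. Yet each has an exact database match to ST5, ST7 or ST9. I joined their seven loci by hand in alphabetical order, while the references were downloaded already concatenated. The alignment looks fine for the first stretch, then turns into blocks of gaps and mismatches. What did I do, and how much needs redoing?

Your concatenates almost certainly differ from the references in locus order or orientation. All eleven share the difference, so the tree reads it as shared ancestry. The ST calls stand, and only the concatenation, alignment and tree need redoing.

The usual Pasteur order is itself alphabetical (abcZ, bglA, cat, dapE, dat, ldh, lhkA), so check first for a reversed locus, which can still give an exact database match. Next, check whether the download uses another order or you swapped two loci. Untrimmed ends are the other possibility, and would push your sequences beyond the standard 3,288 bp.

To tell these apart, BLAST one isolate's seven separate loci against one concatenated reference. The strands, coordinates and overhangs will show orientation, order and trimming at once. The first culprit should sit where your alignment breaks down.

The cleanest fix is to download the alleles by number from BIGSdb-Pasteur for both isolates and references, align each locus separately, and join them with one script. Allow an hour or two. Don't just trim away the bad blocks, since that discards real signal.

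The new alignment should be essentially gap free, with ST5 in lineage I and ST7 and ST9 in lineage II. Include a reference for each ST, and your isolates should sit at zero distance from their matches.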